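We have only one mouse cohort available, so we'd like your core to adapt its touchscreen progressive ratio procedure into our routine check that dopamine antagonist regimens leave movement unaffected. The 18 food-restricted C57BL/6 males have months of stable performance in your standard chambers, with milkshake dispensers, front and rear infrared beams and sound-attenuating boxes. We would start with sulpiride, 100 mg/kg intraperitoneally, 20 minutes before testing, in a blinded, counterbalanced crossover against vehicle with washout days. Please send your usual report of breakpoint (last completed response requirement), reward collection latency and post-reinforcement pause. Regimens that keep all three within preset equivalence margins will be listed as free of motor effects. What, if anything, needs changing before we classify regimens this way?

Let's see what a pass would mean. Stable baselines, counterbalancing and washout deal reasonably with drift and carryover, and equivalence margins stop noisy data from passing as no effect. Sulpiride could lower breakpoint or lengthen pauses by reducing motivation, so a failure wouldn't prove motor impairment. But you're listing the passes, so what matters is whether a mouse could move less and still pass.

That brings me to the milkshake. Besides paying for responses, it strongly activates a hungry mouse, as do the cues announcing it. Cued, heavily practised movements can survive dopamine blockade that reduces spontaneous activity, and these animals have had months of practice. Collection latency times just such a movement over a very short distance. Breakpoint records how much work gets done, with little demand on speed, and the pause mixes drinking with the decision to restart. So all three could stay within their margins while the mouse moves around much less. I can't say sulpiride will do that, but the usual report wouldn't exclude it.

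What would reveal it? The chambers already have front and rear infrared beams, which register movement beyond the rewarded actions without needing more mice. We'd want breaks per minute, since progressive ratio sessions can differ in length, and each beam separately, since task activity could dominate a total.

Then there's sulpiride itself. It enters the brain slowly, so a short session starting at 20 minutes could finish before its central effect peaks. A pass can only speak for the period observed.

So I'd run the crossover, but require front and rear beam-break rates to meet their own preset equivalence margins alongside your three measures. I'd then list passing regimens as having no detected effect on locomotion or task performance at that dose and within that time window.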